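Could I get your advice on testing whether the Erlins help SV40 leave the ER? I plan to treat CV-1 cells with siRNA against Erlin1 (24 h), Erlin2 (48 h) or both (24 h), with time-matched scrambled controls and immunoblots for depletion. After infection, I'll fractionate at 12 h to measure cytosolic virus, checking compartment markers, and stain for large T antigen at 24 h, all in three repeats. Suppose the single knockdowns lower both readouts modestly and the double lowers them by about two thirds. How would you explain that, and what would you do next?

Erlin1 and Erlin2 are closely related proteins that assemble into large complexes in the ER membrane, and either can plausibly cover for some loss of the other. SV40 must cross that membrane to reach the cytosol before entering the nucleus, so your fractionation measures a step upstream of T antigen expression.

Because the Erlins take part in ER-associated degradation, I wonder whether losing them could simply clog the ER with misfolded protein. That would require a broad disturbance, severe enough to block most viral exit. But they handle a fairly selective set of clients, such as activated IP3 receptors, and the main chaperones and degradation machinery remain in place. Your strongest effect also follows just a day of siRNA before infection, much of which is spent depleting the proteins. General stress is therefore an unlikely explanation.

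I'd read the result as the Erlins promoting SV40's arrival in the cytosol, with partly overlapping functions. Each single knockdown leaves some activity, the double removes most of it, and the matching fall in T antigen suggests that this defect accounts for the lost infection.

Next, I'd rescue the double knockdown with each siRNA-resistant Erlin to test specificity and redundancy. I'd then confirm that virus still reaches the ER normally, which would place the block at exit. For mechanism, look at whether the Erlins associate with DNAJB12 and help it gather into the virus-induced foci where penetration occurs.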